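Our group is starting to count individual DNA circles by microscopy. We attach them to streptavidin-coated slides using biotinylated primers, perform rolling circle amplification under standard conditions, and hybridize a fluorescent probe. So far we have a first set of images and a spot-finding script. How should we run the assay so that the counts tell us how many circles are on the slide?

Build your protocol around 15% PEG 4000, present throughout amplification. Standard conditions let each product spread across the coating as a dim, misshapen object with multiple peaks, which your script may skip or fragment. Make 50% PEG stock three tenths of the final reaction volume, reducing the water to match. This brings you near one bright, round signal per captured circle, something compaction oligonucleotides fall well short of. The best concentration is established for only one slide type, so try 0, 10, 15 and 20%, judging number, brightness and roundness.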